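A mouse geneticist would naturally assume that two mutant gene copies make a fair comparison with two normal ones. Yet deleting a transcription factor's regulatory domain can raise its level, possibly by removing self-repression. The additional protein seems to compensate in part, and the defect is understated.

A pharmacologist might equally assume that plenty of receptor makes a sensitive assay. But abundant P2Y1, which has some activity of its own, engages its partner arrestin before stimulation, so a drug's effect shrinks. By different routes, high abundance compresses both comparisons.

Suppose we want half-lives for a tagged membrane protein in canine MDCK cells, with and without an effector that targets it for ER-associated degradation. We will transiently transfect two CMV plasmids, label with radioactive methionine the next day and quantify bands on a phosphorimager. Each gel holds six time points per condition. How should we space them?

The schedule depends on a rate measured under very strong expression. When a protein exceeds the capacity of its controls, most copies behave as if uncontrolled.

| Case | Plentiful component | Contrast reduced |
|---|---|---|
| Mouse | Weakened factor | Mutant versus normal |
| Drug assay | Receptor | Drug versus vehicle |
| Our chase | Substrate | With versus without effector |

We might therefore stretch the chase over hours to fit an artificially slow decay, and report a feeble effector.

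In HeLa cells, a substrate driven by CMV can be largely stable even with abundant effector bound to it. The probable reason is saturation of endogenous degradation factors, which extra effector cannot relieve. Test for this in MDCK before fixing the schedule. Put the substrate under a weaker promoter, such as SFFV U3, and confirm lower expression. Try 50 to 500 ng per well of a six-well plate, with total DNA constant, and settle where the fraction remaining stops falling. Next adjust the effector. Then run a pilot chase, and spread the six points around the half-life it suggests.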